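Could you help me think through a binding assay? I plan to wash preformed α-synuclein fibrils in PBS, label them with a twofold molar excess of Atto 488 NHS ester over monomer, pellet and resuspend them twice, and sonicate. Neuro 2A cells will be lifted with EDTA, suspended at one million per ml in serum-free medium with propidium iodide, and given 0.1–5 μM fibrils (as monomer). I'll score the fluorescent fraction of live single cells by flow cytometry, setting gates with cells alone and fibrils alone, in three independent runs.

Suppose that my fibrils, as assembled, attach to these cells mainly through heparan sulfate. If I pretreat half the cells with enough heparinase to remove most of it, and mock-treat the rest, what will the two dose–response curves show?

Heparan sulfate is strongly negative and binds α-synuclein fibrils largely through lysine-rich surfaces repeated along their length. Since an NHS ester reacts with lysines, it is worth asking whether the labelled fibrils will still attach by that route.

For the label to change the outcome, it would have to erase most of those sites or supply a strong attachment of its own. α-Synuclein has 15 lysines, and a twofold excess of dye can modify at most two per monomer on average. With hydrolysis competing, roughly one or fewer is more likely. Most of the positive groups therefore remain, and each fragment can make many contacts at once. Atto 488 is also hydrophilic, with little tendency to enter membranes, and your two washes remove most of the free dye. The labelled fibrils should bind by the same route as the unlabelled ones.

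Lifting with EDTA preserves surface proteoglycans, so mock-treated cells will offer plenty of sites, while heparinase-treated cells will capture much less fibril at a given dose. Your readout is the fraction of cells crossing a threshold, which has a ceiling. At high doses, residual heparan sulfate and minor binding routes can carry treated cells over the gate even though they are much dimmer than controls. Median fluorescence from the same files will show that difference.

The mock-treated curve should rise with concentration and may level off as nearly all cells become positive. The heparinase curve will lie below it and be shifted to the right, with the clearest gap at low to intermediate doses and possibly some narrowing towards 5 μM, reflecting the fibrils' real dependence on heparan sulfate.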